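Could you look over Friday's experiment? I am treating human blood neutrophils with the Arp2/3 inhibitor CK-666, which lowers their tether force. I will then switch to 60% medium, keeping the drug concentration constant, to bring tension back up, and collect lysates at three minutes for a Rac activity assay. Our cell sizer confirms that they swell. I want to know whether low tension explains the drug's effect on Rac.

First establish whether that switch raises tension at all. Neutrophils carry enough folded membrane to roughly double their apparent area, and it seems to unfold with little added force, even when tension is already reduced.

Take paired tether readings before the switch and at three minutes, including cells given a mock switch. Labs have reached differing answers, so you need your own. If force rises relative to the mock, tension remains a candidate. If Rac recovers without that rise, consider geometry or osmotic side effects, and see whether confinement in normal medium reproduces the recovery.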